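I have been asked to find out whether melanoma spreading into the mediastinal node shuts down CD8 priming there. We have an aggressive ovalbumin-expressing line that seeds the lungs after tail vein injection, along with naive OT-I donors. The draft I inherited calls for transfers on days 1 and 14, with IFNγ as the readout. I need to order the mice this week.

If I run this draft, I will probably see IFNγ fall and blame invasion. But the groups also differ in time since injection. Day 1 is the unusual condition, probably because dying injected cells activate antigen-presenting cells. Within about a week, I should expect T cells to recognize antigen yet yield few effectors, even in a clean node.

1. My most important addition is a transfer into mice with established nodules and uninvaded nodes, around day 7. Day 1 becomes the positive control, day 14 stays, and unchallenged recipients give the baseline. Every group gets the same transfer-to-harvest intervals.

2. I also need a stable, noninvasive line carrying ovalbumin, since the aggressive one could reach the node during the assay.

3. I will map invasion on transfer and harvest days by quantitative PCR for a tumor-specific transcript, normalized to a housekeeping gene. Unchallenged nodes will set the threshold. Spiking in 1 to 1,000 tumor cells will give the sensitivity, which can reach about ten per million. Culture outgrowth will confirm the calls.

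4. I will stain for CD69 at 24 hours, before it fades. Separate mice will provide intracellular IFNγ five days after transfer, following five hours of peptide restimulation.

5. I will confirm division by dye dilution and check IL-4, IL-5, IL-9, IL-10 and IL-17 in case the cells adopt another fate.

Low IFNγ will suggest ignorance only if CD69 stays at baseline. If the cells activate and divide but make little cytokine, I will call it incomplete differentiation. Seeing that in clean nodes draining the stable line would mean that neither invasion nor progressive growth is needed. It would not distinguish weak dendritic cell activation from suppressive factors arriving in lymph.

The evidence behind my expectation is narrow, and other labs report mixed results, so I will pilot the day 7 groups before placing the full order.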